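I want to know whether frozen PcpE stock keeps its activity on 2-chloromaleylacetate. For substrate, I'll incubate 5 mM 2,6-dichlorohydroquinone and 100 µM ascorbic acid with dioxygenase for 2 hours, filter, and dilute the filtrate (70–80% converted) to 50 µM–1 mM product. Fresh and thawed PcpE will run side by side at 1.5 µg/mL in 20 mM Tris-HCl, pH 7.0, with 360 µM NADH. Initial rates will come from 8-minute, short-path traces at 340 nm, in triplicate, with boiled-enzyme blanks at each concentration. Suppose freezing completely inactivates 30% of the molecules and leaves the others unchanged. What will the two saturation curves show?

A misleading comparison with normal blanks would have to arise from something acting on live enzyme, which boiled enzyme cannot reveal. The obvious candidate is the unpurified substrate. At 1 mM product, the filtrate contributes roughly 250–430 µM dichlorohydroquinone and at most about 30 µM ascorbate. Background absorbance changes, including NADH oxidation by any quinone formed, appear in the matched blanks, but inhibition of PcpE would not.

Such inhibition could shift the apparent constants, since the contaminants rise with substrate concentration. However, the surviving thawed molecules are identical to fresh ones and meet the same mixture, so they would be inhibited by the same fraction. Distorting the ratio would require something like a tight-binding inhibitor present at about the enzyme concentration, roughly 40 nM. Nothing here suggests one, and the known leftovers are in large excess over enzyme.

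Substrate depletion could also narrow the gap, because fresh enzyme consumes the 50 µM substrate sooner. At an illustrative turnover of one per second, consumption would be roughly 2 µM per minute, so late curvature is possible. Initial slopes avoid this, and 360 µM NADH is ample over that early interval.

The two curves should therefore have the same shape, with the thawed curve at 70% of the fresh rate at every substrate concentration. Apparent Vmax will fall by 30%, while apparent Km stays unchanged. Calculated from total protein, kcat and kcat/Km will both appear 30% lower, although each surviving molecule works normally. Normalizing each curve to its own maximum should superimpose them.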